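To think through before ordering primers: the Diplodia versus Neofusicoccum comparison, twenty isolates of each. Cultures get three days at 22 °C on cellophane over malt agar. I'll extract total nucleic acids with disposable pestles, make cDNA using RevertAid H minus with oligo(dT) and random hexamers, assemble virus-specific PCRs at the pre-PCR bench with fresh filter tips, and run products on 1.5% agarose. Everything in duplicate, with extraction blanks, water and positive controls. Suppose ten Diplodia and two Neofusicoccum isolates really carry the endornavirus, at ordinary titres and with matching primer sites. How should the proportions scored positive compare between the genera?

I start by asking what this RT-PCR routine was built for: clean, single-stranded, often polyadenylated RNA from easily lysed cells. Endornaviruses lack a conventional poly(A) tail, so oligo(dT) alone would worry me, but the random hexamers cover that. Much of their RNA is recovered as a double-stranded replicative form, which primes poorly unless melted. However, total nucleic acid should also contain single-stranded viral RNA, and endpoint PCR needs very little. Any inefficiency should affect both genera similarly, and at ordinary titres I doubt it would erase bands.

The method also assumes an extract that lets enzymes work. Both fungi darken with age, and melanin and polysaccharides can inhibit reverse transcription and PCR. To erase the contrast, inhibition would have to silence most of the infected Diplodia while sparing Neofusicoccum. Three-day mycelium should be young and lightly pigmented, and cellophane keeps agar out of the extract, so that seems unlikely.

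Could carry-over make the virus look shared between genera? One false positive would move a proportion by five percentage points, and it would take about eight in Neofusicoccum to close the gap. With disposable pestles, filter tips and a pre-PCR bench, I see no likely route for that much transfer. It would also tend to show up as positive blanks or discordant duplicates.

I therefore expect the scores to follow the true infections: about 10 of 20 Diplodia (50%) and 2 of 20 Neofusicoccum (10%), roughly a fivefold difference. I would order the primers and proceed. Briefly heating the RNA with the hexamers to about 95 °C and snap-cooling before adding enzyme is cheap extra sensitivity, but my prediction doesn't depend on it.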